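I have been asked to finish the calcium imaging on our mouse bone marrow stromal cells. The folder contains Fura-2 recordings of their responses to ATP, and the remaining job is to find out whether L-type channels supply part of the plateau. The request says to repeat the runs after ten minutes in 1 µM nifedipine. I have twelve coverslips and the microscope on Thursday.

Nothing in the folder tells me that these cells have working voltage-gated channels. I will therefore start with 50 mM KCl, swapped for equal NaCl, followed by ATP to prove they can respond. If only ATP works, L-type entry is improbable and a blocker adds little.

Those ten unobserved minutes also bother me. Nifedipine itself can elevate calcium in lung fibroblasts. That rests on little evidence and may not apply to marrow cells, but a transient could drain the stores and be gone before I started looking.

So, if potassium works, I need one unbroken recording covering two minutes of buffer and all ten minutes of drug, plus an identical vehicle run. For each cell I will plot ΔR = R − R₀, where R is the background-corrected 340/380 ratio and R₀ is its average before nifedipine.

ATP goes on only if that trace is flat. Any rise beyond vehicle and noise sends me to another chemical class of blocker, checked the same way. I need a silent blocker that reduces both potassium and ATP responses.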